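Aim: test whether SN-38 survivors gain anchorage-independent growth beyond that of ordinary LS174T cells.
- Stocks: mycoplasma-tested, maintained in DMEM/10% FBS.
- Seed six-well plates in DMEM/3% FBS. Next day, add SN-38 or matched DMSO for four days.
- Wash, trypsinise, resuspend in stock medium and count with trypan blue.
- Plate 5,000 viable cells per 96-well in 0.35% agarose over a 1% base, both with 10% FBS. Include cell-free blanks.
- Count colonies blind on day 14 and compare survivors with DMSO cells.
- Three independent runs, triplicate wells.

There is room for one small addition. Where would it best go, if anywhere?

By the time they reach the agarose, your two populations will have had quite different weeks. Both spend five days in 3% serum, but the SN-38 cells largely stop dividing and many die, while the DMSO cells keep growing and drawing down an already lean medium. The controls may therefore arrive crowded and depleted, whereas the sparse survivors have had more medium per cell. Your aim concerns ordinary LS174T cells, which live in 10% serum, and neither arm represents those.

Would the colony count notice? It could. Plating equal numbers of viable cells corrects for death, but trypan blue only reports membrane integrity, and a cell can exclude it while being poorly placed to found a colony. Returning everything to 10% serum gives both arms the same opportunity to recover, yet cells that falter in their first days of suspension may never reach your size threshold. If the DMSO cells are depressed in this way, survivors with entirely normal growth would look enhanced. I cannot say that 3% serum will do this, but three independent runs would faithfully repeat the bias if it did.

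The other candidates worry me less. Solvent is matched, mycoplasma has been tested, and the blanks and blind counting cover gel artefacts and scorer expectation. Residual drug or lingering arrest would tend to reduce survivor colonies, so neither would manufacture a gain. Clumping could inflate counts, but both arms are trypsinised and inspected during counting, when it should be apparent.

I would spend the addition on a third arm of untreated, subconfluent cells kept in DMEM with 10% FBS, harvested alongside the others and plated identically in each run. That costs three more wells per run and uses stocks you already maintain. If survivors beat both the DMSO and stock cells, you have support for a gain beyond ordinary LS174T. If they beat DMSO but only match or trail the stock cells, report that the pretreatment conditions lowered the control, and do not claim a gain.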